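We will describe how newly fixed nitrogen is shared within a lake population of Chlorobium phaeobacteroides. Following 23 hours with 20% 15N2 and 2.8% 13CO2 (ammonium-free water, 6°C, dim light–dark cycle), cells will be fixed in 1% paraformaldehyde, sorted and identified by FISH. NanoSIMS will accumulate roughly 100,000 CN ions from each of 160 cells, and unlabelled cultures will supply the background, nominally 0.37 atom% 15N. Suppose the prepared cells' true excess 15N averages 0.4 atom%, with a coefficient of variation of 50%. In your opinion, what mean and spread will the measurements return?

My first concern is whether such light labelling leaves enough counts to tell cells apart, since random ion arrival would make even identical cells look different. An average cell contains 0.37 + 0.40 = 0.77 atom% 15N, so 100,000 CN ions include about 770 heavy ones. The Poisson uncertainty is the square root of that, about 28 ions, or 0.028 atom%. The true standard deviation between cells is half of 0.4, or 0.20 atom%, roughly seven times larger.

These independent sources add as variances, giving an observed standard deviation of about 0.202 atom%. Counting therefore contributes only 2% of the variance. To raise the apparent coefficient of variation even to 60%, I would need noise of about 0.13 atom%, which would mean collecting only some 4,000 to 5,000 ions per cell. Subtracting a well-measured background shifts all cells equally and adds no spread.

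I also wonder about 13C14N, which shares nominal mass 27 with 12C15N and will be increased by the carbon label, so unlabelled cultures would not fully correct for it. However, separating the two takes a mass resolving power of about 4,300, which NanoSIMS routinely exceeds, so I expect negligible overlap with normal tuning. Fixation and FISH can dilute the label too, but the stated enrichment belongs to the prepared cells and already includes that loss. It would matter only when converting back to rates in living cells.

I expect the measurements to return essentially the true distribution: a mean excess of about 0.40 atom% (0.77 atom% before background subtraction), a standard deviation of about 0.20 atom%, and a coefficient of variation of 50 to 51%. With 160 cells, the standard error of the mean will be about 0.016 atom%. The spread will reflect real differences in 15N content among the cells.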